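In AT-rich mouse olfactory receptor promoters, the motif-discovery program MEME misses the real, AT-rich homeodomain binding motif when its background model (the DNA expected by chance) comes from the surrounding sequence. Switching to a genome-wide promoter background brings out homeodomain-like motifs. Running MEME with only a composition-matched background therefore overlooks sites that are conserved and up to about twofold enriched.

The likely explanation is that AT-rich sites look unsurprising against an AT-rich background. The homeodomain enrichment goes beyond base composition, but a genome-wide background might also favor meaningless AT-rich words, so new motifs need checking.

Search under both backgrounds, and check what differs:

1. Take the 200 bases upstream of each transcription start site, dropping near-duplicate promoters. Build a second-order Markov background from a few kilobases around those sites, and another background from 1-kb promoters across the genome.
2. Run otherwise identical searches and keep both results. MEME retains the dominant GC-rich motif under either background, but another program, MotifSampler, gains the homeodomain motif and loses the GC-rich one with an intergenic background.
3. Mask the dominant motif and TATA boxes, then search again. Under the local background, this recovers the homeodomain motif in MotifSampler but not in MEME.
4. If the searches agree and known motifs appear, keep the local background. If known motifs are missing from all of them, scan for those directly with their binding matrices.
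5. If the genome-wide background yields an extra AT-rich motif, repeat that search on a few shuffles of your promoters that preserve dinucleotide frequencies. If the motif scores as well there, the search is no evidence for it. Otherwise, confirm it by conservation, or by comparing promoters held out from discovery with their own shuffles.

For known matrices, a workable recipe is to compare site counts with the adjacent 200 bases and with 10,000 dinucleotide shuffles, and to compare site conservation with other promoter bases, correcting for the number of matrices. Plot positions too, because TATA boxes cluster sharply here yet fail the adjacent-window and conservation tests. The same three tests are the first thing to try for confirming discovered motifs, though how well they reject discovery artifacts isn't established. Use held-out promoters, since reusing the discovery set exaggerates significance.

A matched background remains right for asking whether a motif is commoner than composition predicts, and for testing known matrices.

Whether the miss extends to other species, other AT-rich promoters or enhancers, or weak GC-rich motifs in GC-rich DNA isn't established. In those cases, run both backgrounds, and accept an extra motif only after it beats the shuffles and is independently confirmed.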